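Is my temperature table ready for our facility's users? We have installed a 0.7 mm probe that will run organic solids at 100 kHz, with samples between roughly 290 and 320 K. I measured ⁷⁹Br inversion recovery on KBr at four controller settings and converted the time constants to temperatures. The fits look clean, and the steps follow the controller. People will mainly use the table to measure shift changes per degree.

Not yet. Relaxation can follow the controller while overstating the range by half, and can differ from KBr's shift temperature by roughly 10 K. Reports are mixed, so test your installation.

Keeping speed and flows unchanged, collect both observables. Divide the drift-corrected shift change by −0.025 ppm/K and add your known slow-spinning reference temperature. Next, measure neat methanol's hydroxyl–methyl gap, Δ ppm, in a sealed rotor: T = 409.0 − 36.54Δ − 21.85Δ², valid for 180–330 K. Tabulate methanol's values if a KBr method confirms their range within 1–2 K. Failing that, give users every scale.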